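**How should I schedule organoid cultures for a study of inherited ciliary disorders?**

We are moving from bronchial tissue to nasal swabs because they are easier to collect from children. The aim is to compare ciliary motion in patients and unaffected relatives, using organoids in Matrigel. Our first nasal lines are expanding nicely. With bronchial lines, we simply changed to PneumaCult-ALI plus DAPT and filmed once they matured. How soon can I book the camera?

**Best answer:** Book it for about two weeks after expansion ends, and spend the first four days getting the organoids hollow. Swab-derived nasal lines tend to grow as solid masses, probably crowding out the cilia that would line the inside. With your bronchial routine, even an unaffected relative's culture could look immotile.

About ten days after passage, replace the expansion medium with Advanced DMEM/F-12. Add 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks and nothing else, and feed again two days later. By day 4, you should see more lumens and bigger ones. Now introduce PneumaCult-ALI with its supplements, heparin, hydrocortisone and 10 µM DAPT, changing it every 48 hours. Expect motion around days 10–14, and film every line on the same culture day.

Confirm differentiation independently through increased FOXJ1 and SNTN expression over expanding cultures, since patients' cilia may not move.

The evidence is limited and laboratories differ, so pilot healthy lines with and without pretreatment. Its influence on beat frequency is unmeasured, which makes identical handling of patients and relatives essential.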